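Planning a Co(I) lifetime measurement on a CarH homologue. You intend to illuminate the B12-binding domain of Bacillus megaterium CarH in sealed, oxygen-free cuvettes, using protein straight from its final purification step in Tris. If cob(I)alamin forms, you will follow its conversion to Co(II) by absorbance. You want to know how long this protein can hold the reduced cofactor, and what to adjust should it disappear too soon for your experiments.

Test the buffer before blaming the protein or a leak. Even a repeatable decay gives only the lifetime in that solution. In the isolated Thermus thermophilus CarH domain and its H132A variant, anaerobic Co(I) becomes Co(II) faster in Tris than in phosphate. That finding does not tell you which buffer suits the Bacillus protein.

Divide one batch in the dark and exchange the portions thoroughly into Tris or phosphate. An unoptimised first choice for the latter is 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Match pH, ionic strength, temperature, degassing and illumination. In replicate sealed cuvettes, track Co(I) at 388 nm and Co(II) at 475 nm, then compare half-lives.

A reproducible difference shows that the buffer matters, without revealing why. Adopt the one with slower decay.

If the half-lives match, inspect the seals and degassing, because oxygen can hide a difference. Continued agreement leaves open that both buffers shorten the lifetime, but gives you no reason to switch. In that case, stay with Tris and quote its concentration, pH and temperature beside the result.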